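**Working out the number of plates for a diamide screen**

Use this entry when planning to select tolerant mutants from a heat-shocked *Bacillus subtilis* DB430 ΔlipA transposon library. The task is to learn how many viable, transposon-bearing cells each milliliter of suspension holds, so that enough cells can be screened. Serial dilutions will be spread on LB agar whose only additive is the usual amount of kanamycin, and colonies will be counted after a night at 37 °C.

Diamide plates need their own titration, since this library forms no colonies within 40 hours on selection agar at a fifth of the dose that only delays the unshocked parent in broth. The counting plates contain no diamide, so the standard count is correct as planned.

1. Sample the suspension after the heat shock, because the count must describe the cells that will enter the screen.
2. Make tenfold dilutions, mixing each well, so that at least one gives separate colonies.
3. Spread 0.1 mL of each in duplicate on ordinary LB-kanamycin agar. The antibiotic restricts growth to cells carrying the marker.
4. Count plates with roughly 30 to 300 colonies, because fewer give a noisy estimate and more tend to merge.
5. Multiply the mean count by the dilution factor and divide by 0.1 mL to obtain resistant CFU per mL.
6. Multiply that titer by the volume to be spread on each screening plate, which gives cells per plate. Divide the number of cells you want to screen by this figure, round up, and plan for that many plates.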